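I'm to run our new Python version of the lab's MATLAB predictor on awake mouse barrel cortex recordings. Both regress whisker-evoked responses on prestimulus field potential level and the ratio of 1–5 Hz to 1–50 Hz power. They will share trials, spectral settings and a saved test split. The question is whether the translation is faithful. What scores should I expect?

This recipe uses a summary outside the conditions it was designed for. Such summaries can drop useful information, and whatever is built on them then underperforms. The 1–5 Hz band comes from anesthesia, and in awake barrel cortex it can miss about a third of the predictable variance, probably because waking states also differ at higher frequencies.

That may well happen here. But it would mislead me only if I read the score as a measure of how predictable the cortex is. I am asking whether two programs do the same arithmetic, and whatever one loses, the other must lose too.

So I expect modest scores that agree to rounding error if the translation is right. I'll keep 1–5 Hz in both, compare the ratios and predictions trial by trial, and trace any mismatch through the code.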